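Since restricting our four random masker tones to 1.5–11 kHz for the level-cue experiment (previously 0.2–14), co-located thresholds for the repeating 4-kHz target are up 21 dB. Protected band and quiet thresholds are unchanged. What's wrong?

Probably nothing is broken, and you have made a more effective masker. Confining a few random tones to about three octaves around the target can raise thresholds by roughly 20 dB, even with the same protected band. Your range shrank from about 6.1 octaves to 2.9, which with logarithmic sampling adds only about 4 dB of nearby energy. The rest is probably informational masking, with near neighbours making the repeating tone harder to hear as its own stream, though the mechanism is uncertain. Unchanged quiet thresholds argue against a target calibration fault.

Some of the rise may be energetic, because more tones now fall just below 4 kHz and masking spreads upward, particularly at high levels or with a narrow protected band. The other possibility is that the edit changed something else, such as masker scaling, speaker equalisation or how often frequencies are redrawn. Generate a few hundred maskers from each version, compare their frequency histograms, confirm that the protected band is empty, and measure the level per tone at the head position. Listen, too, for a masker that stays fixed across bursts, since that would remove the target's main cue.

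If those checks pass, interleave the old and new ranges in two or three listeners, which also controls for differences in listeners and practice. Those previously nearest their quiet thresholds should worsen most. Add the new range with only two tones, roughly restoring the old density. If thresholds fall most of the way back, crowding is the explanation. To estimate the energetic share, replace the random tones with steady noise of the same long-term spectrum, including the gap. Thresholds well below those with tones indicate mostly informational masking. For a reference, place all four tones within a third of an octave of the target, keeping level and timing. Your new thresholds may well be about that high.

If tracks converge comfortably below your level limit, keep the new stimuli and raise the starting level to suit. You now have more room to show spatial release, but it can still be small with high-frequency maskers, so pilot the separated condition. If tracks approach the limit, lower the masker 10 dB, widen the protected band or use fewer tones. Either way, measure co-located and separated thresholds with the same masker. Before attributing differences in release to level cues, match density across ranges and check that broadband thresholds aren't too near quiet to show release.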